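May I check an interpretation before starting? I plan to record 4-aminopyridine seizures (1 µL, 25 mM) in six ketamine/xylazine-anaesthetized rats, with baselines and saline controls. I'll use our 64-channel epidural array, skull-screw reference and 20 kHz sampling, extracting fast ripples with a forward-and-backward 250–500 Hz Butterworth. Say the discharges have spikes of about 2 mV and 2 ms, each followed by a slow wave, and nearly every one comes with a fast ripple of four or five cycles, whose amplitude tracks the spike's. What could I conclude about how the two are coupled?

What catches my eye is the 2 ms spike width. A transient that brief carries substantial energy at 250–500 Hz, so your filter will respond to it whether or not the tissue oscillates. What would that response look like? The band is centred near 350 Hz, giving a period of about 3 ms, and a filter this wide rings for roughly 10–15 ms, depending on its order. That makes about four or five cycles. Running it forward and backward removes phase lag but spreads the ringing to both sides of the spike.

Could it be too small to matter? With a 2 mV spike, even a few percent gives tens of microvolts, comparable to real fast ripples. The filter is also linear, so nearly every spike would produce a ripple whose amplitude tracks its own. That is exactly your pattern, and baselines and saline controls won't expose it because they lack the spikes.

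So you couldn't conclude anything about biological coupling from this result. The ripples would most likely be largely filter ringing, though real ones could be hidden among them.

I'd inspect the raw 20 kHz traces for oscillations riding on the spikes, and look for a distinct time-frequency peak separate from each spike's broadband smear. I'd also pass smooth synthetic spikes of matching shape through the same filter. Only events that are visible unfiltered and exceed that prediction should enter a coupling analysis.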